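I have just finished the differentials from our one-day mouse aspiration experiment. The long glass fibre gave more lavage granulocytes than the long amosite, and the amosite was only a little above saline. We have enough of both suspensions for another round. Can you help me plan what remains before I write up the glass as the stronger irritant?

Writing that now could put the two fibres in the wrong order. Amosite may inflame tissue severely while yielding few cells, possibly because congested areas wash out poorly, although evidence on this is thin.

Repeat the dosing, with saline controls, and split each group between lavage and histology on the same day. Leave the histology lungs unwashed. Have coded sections from all lobes graded for thickening, infiltrates and early granulomas. Keep your conclusion if the grades support it. If amosite lesions are severe, treat its count as probably too low and report both measurements without naming a winner.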